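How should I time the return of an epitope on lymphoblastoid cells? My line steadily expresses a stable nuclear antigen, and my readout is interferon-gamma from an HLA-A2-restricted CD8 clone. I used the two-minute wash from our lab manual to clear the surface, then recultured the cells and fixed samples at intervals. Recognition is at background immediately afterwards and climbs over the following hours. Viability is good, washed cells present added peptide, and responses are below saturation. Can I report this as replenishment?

Yes, your procedure suits this epitope, and you can analyse the curve as it stands.

The usual brief acid wash becomes a concern when the epitope is on class II, which is considered resistant to exposures of one to three minutes. With a CD4 clone, you would try pH 3.1 citrate/phosphate for 20 minutes on ice and verify that recognition had gone before following its return.

Your clone is restricted by HLA-A2, a class I molecule, and brief washing is the standard way to clear class I. Your first sample confirms that it worked. A longer exposure would gain you nothing.

For each time, calculate (washed − background)/(unwashed − background). Use unwashed cells cultured and fixed in parallel, and take background from antigen-negative cells. Plot that ratio against time in culture and, if you want a single figure, give the time to reach half the unwashed response.

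Describe the result as recovery of T cell recognition, since interferon-gamma does not directly count peptide complexes.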